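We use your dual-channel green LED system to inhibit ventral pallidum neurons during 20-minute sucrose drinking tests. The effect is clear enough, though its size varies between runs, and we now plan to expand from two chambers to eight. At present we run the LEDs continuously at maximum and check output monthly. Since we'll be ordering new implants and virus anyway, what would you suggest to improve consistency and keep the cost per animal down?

I'd first stop running the LEDs at maximum and set each channel to a measured power. Output falls as LEDs warm, and twenty minutes of continuous light can heat tissue and weaken inhibition.

1. Find the lowest effective power. Pilot roughly 2, 5 and 8 mW at the implant tip, as output allows, including fluorophore-only controls. Leave some current in reserve so you can match all eight chambers as they age.

2. Measure output at the patch cord before each test day. Also log one full session with both channels on, and turn any rotary joint while measuring. Investigate changes above about 10%.

3. Standardize the implants. A 200 µm, high-NA fiber matched to the cord is a good default for mice. A 400 µm fiber and cord collect more LED light, at the cost of more tissue damage. Measure transmission before surgery and reject implants below about 80%.

4. Buy one virus lot for the study and freeze single-use aliquots at −80°C. Test two dilutions in a few animals, then fix the volume (typically 200 to 300 nL per side in mice) and expression time, around four weeks. Keep your current opsin unless recordings show that inhibition fades. With Arch, that can happen within a minute of continuous light, and eNpHR3.0 may last longer. This varies between preparations and may not hold in pallidum, so record a full 20-minute pilot before switching.

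5. Hold the drinking conditions steady. Match restriction, time of day and spout flow, train to a stable baseline, and counterbalance light-on and light-off days. Keep each animal in one chamber and spread groups across chambers.

The biggest savings usually come from losing fewer animals to missed placements and detached headcaps, so verify coordinates first. Making implants from bulk fiber and ferrules also pays off at this scale. Avoid saving on LEDs by splitting outputs unless you have ample power, since each branch gets half at best.

Before ordering, sort your existing results by chamber and channel. A consistently weak one may just need a cleaned connector or a new sleeve or cord.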